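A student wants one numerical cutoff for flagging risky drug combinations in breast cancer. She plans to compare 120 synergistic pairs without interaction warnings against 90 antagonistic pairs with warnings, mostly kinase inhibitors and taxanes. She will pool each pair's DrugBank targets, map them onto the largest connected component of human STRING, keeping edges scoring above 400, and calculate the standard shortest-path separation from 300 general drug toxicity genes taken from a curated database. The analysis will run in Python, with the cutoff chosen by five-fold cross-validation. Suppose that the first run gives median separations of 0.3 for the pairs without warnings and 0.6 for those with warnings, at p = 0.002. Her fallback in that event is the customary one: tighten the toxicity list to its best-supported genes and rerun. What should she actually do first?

Smaller separation means closer to the toxicity genes, so this result runs backwards: the pairs with warnings are farther away. Chance is an unattractive explanation at p = 0.002, although drugs recurring across pairs could make that value too optimistic. A noisy toxicity list would justify her fallback, but random errors in the list would more naturally blur a difference than reverse it. Permissive STRING edges shorten paths for both groups and do not by themselves explain the direction either.

The score itself could explain it. Standard separation takes the mean nearest-neighbour distance between two sets and subtracts the average of their internal nearest-neighbour distances. The toxicity set's internal term is constant, but the target term varies. Tightly connected targets, such as tubulins or related kinases, raise separation without being any farther from toxicity genes. Target count matters too: with 300 genes on one side, the between-set term mostly measures how far those genes are from their nearest drug target, which tends to fall as targets become more numerous or better connected. Her groups could therefore differ against almost any gene list. That is unproven, but tightening the list would not remove such a bias, and cross-validation would reproduce it.

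Simply flipping the cutoff would not be safe either. Every warned pair is antagonistic and every unwarned pair synergistic, so even a real difference could concern efficacy.

I am fairly confident that pruning is premature. She should first keep each pair's targets fixed and rerun against, say, a thousand random sets of 300 genes matched to the toxicity list for degree. If the gap of about 0.3 is typical of those runs, it gives no evidence of a toxicity signal and cannot support a toxicity cutoff. Only a gap that stands out from that background would make the list worth refining.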